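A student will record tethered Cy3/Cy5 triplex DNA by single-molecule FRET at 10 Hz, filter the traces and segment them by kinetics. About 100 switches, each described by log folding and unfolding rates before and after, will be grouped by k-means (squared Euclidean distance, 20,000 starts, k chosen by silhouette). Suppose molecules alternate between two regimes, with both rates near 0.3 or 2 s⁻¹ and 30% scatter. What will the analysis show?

Mean dwell times are about 3.3 and 0.5 seconds, or 33 and 5 frames, so both regimes are resolvable, although missed brief events will lower the fast rates somewhat. Each switch is a point in four dimensions, going either from slow to fast or from fast to slow.

Because k-means always partitions data and favours round groups, could the method itself be creating the clusters? That would matter for overlapping, elongated or continuous distributions. Here the regimes differ by ln(2/0.3), or about 1.9, on every coordinate, against scatter of roughly 0.3. The two centres are therefore about 3.8 units apart, more than twelve standard deviations, and taking logs makes the clouds similarly compact. Any reasonable distance measure or algorithm would find the same groups, and 20,000 starts are ample.

The silhouette will peak clearly at k = 2, with roughly 50 switches per cluster. One will show both rates rising from about 0.3 to about 2 s⁻¹ and the other the reverse, correctly recovering two interconverting regimes.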